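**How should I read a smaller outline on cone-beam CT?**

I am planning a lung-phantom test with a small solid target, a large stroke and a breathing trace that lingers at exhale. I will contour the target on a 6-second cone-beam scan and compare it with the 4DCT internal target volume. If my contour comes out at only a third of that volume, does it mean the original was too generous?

**Best answer.** Most people would trim the volume, assuming that the scan loses only a faint inhale tail. With motion like yours, however, the contourable envelope can collapse abruptly to little more than the target, probably because briefly occupied positions get too few projections. Your supposed result fits that collapse.

Repeat the scan over about 60 seconds with the same motion, register on the phantom body, and compare the contour with the 4DCT maximum intensity projection. Keep the 4DCT volume, and never shrink it on the fast scan alone.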